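**Scheduling cultures for lysis demonstrations**

Living material retains the effects of recent conditions, so a convenient way of keeping it can change its behaviour afterwards. Freshly cut slices of mature brain organoids attach to coated glass, whereas slices left floating for days may not, possibly because their surfaces heal. A step meant to help the tissue costs the very response that was wanted.

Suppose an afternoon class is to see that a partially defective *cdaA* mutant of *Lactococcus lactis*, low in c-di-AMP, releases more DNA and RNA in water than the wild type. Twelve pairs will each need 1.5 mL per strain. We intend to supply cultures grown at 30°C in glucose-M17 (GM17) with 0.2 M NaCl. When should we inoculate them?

The timetable depends on where the cells spend their final hours. Like floating the slices, growing bacteria in protective broth can remove the desired response, here probably by altering turgor. Students could see two faint lanes and conclude that c-di-AMP makes no difference. Promptness saves the slices, but these cultures need a change of medium.

GM17 and salt can mask lysis even after washing, so build the schedule around unsalted glucose-yeast extract broth (GY).

1. Prepare GY: 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per litre.
2. Beforehand, time each strain from a 1:100 inoculum to OD600 0.5 in GY.
3. Grow GM17 starters, then count back from class time to inoculate each GY culture.
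4. Time and supply salted mutant cultures (0.05–0.2 M NaCl) separately, solely as rescue controls.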